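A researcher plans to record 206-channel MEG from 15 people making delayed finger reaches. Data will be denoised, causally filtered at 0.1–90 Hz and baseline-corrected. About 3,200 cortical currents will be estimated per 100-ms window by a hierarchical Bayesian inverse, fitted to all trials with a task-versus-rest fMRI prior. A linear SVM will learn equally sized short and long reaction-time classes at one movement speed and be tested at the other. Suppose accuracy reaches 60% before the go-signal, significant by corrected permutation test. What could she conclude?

My first question is whether source estimation treats short and long trials differently. The inverse is fitted to all trials, including the test trials, but it never sees their reaction-time labels, and the fMRI prior contrasts task with rest. Both classes therefore pass through the same spatial mapping. It may blur or misplace currents, but it cannot create a class difference from sensor data that contain none. To explain 60%, it would need to inject trial-specific information about the outcome, and shared source variances offer no credible route to that. This error really should cancel, although it limits anatomical claims.

Could the movement leak backwards in time? Causal filtering prevents that at the filtering stage, and ordinary spatial denoising and an earlier baseline would not introduce it, provided the windows end before the signal. The classes might also differ in alertness or slow fluctuations shared across speeds. That could contribute to the accuracy, but it would still be information available before the cue, so it affects the explanation more than the prediction. Equal class sizes and the corrected permutation test make 50% a sensible reference and a chance peak unlikely.

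I think she can conclude that activity recorded before the go-signal carries modest information about whether the coming reaction time will be short or long, and that this information generalises across movement speeds. The source estimation is no reason to doubt that. The result alone does not establish a causal role, a precise cortical origin or specifically motor preparation.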